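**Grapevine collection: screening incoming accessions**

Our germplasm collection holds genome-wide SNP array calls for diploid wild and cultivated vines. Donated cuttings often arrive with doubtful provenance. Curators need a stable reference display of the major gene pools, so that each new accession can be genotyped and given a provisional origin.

1. **Reserve test vines, keeping clones together.** Duplicates would flatter the results.
2. **Create contrastive views by flipping alleles.** This matters most, because merely hiding calls can leave about fourfold more assignment errors, and hiding more does not compensate. Per view, take a uniform random rate from 0 to 0.99. At that rate, convert homozygotes to heterozygotes, and heterozygotes to either homozygote equiprobably. The unrealistic rates are intentional.
3. **Mask second, using another such draw.** This supplements flipping by exposing the network to absent calls. One-hot encode the three genotypes plus missing.
4. **Use two convolutional and three dense layers with a unit-length, three-dimensional output.** The resulting sphere suits an equal-area map.
5. **Pull paired views a and p together, away from other vines n.** Center each triple on (a+p+2n)/4, scale by its longest vector, and minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]) over negatives.
6. **Compare with a masking-only run, assigning test vines by three nearest references.** The advantage is not established in grapevine. Reconsider flipping for work on individual marker effects, which it may obscure.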